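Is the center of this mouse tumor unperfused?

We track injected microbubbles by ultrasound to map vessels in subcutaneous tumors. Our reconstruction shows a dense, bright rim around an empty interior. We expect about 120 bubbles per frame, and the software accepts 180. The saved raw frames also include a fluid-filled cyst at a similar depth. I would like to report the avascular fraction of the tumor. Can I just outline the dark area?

First reconstruct those frames with the 180-detection maximum switched off and all other settings fixed. The software keeps the strongest candidates, so rim bubbles, tissue residue and noise may fill every slot. Allowing more than your expected 120 does not protect faint interior vessels.

Compare the center with the cyst. If organized branches emerge above the cyst's background, your outline would have counted perfused tissue as avascular. Support for this comes from limited eye imaging, so let the rerun decide whether it applies to tumors.

Unrestricted detection creates the opposite error, since false points can make dead tissue look perfused. Suppress them before localizing. Correct motion, filter tissue by singular value decomposition, and subtract the standard deviation of cyst intensity from the whole dataset, provided the cyst represents the tumor's background noise. Localize the two flow directions separately without a binding maximum, then require tracks to persist for 10 consecutive frames.

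Measure when the cyst is practically clear. Call a still-empty center "not reconstructed" until you have examined slow-flow filtering, slice position and sensitivity.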